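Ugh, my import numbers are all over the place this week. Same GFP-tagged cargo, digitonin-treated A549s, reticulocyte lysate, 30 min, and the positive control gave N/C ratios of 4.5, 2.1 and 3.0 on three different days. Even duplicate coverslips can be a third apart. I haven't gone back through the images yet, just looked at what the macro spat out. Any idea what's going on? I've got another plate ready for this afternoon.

My best bet is uneven digitonin permeabilization, but spend ten minutes on the images before using that plate. Overlay the macro's masks on the best and worst coverslips. Cytoplasmic rings that include bare glass or nuclear rim, or inconsistent background subtraction, could explain all of this. If so, fix the macro and reanalyze.

If the masks are fine, look for patches of cells with no cargo, suggesting too little digitonin, or nuclei matching their surroundings, suggesting damaged envelopes. Permeabilization shifts with cell density, so test 20, 40 and 60 µg/mL on spare coverslips for five minutes on ice. Use the lowest dose giving about 90% trypan blue positive cells, and check that nuclei exclude fluorescent 70 kDa dextran if you have it.

Handling is the next suspect for the duplicates, since leftover wash buffer dilutes a small reaction. Wick each coverslip the same way, invert onto 40 to 50 µL of one master mix in a humid chamber at 30°C, and stagger the starts so each gets exactly 30 minutes.

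Tired lysate or energy mix could add the daily swings, so thaw fresh aliquots. Run the positive control in triplicate today, and if it still scatters, hold back any precious samples.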